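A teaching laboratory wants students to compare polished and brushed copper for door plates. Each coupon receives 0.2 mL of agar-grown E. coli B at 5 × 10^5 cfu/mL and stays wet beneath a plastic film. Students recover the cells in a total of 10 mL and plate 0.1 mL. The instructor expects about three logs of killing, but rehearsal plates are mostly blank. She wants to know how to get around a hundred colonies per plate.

Start with how a colony gets onto the plate. A film of volume V and density D holds DV cells. Define R = log10(inert control count / copper count) at equal contact times. If the controls stay steady, DV × 10^(−R) cells survive. Plating a fraction f gives

C = fDV × 10^(−R), so D = C × 10^R / (fV).

This is easy to use if R is independent of D. Balancing released copper against cellular binding suggests that R should collapse in dense suspensions. Yet for E. coli on wet metal it appears roughly constant across 10^5 to 10^9 cfu/mL. Continued ion release and contact killing are plausible, untested reasons.

Substituting C = 100, R = 3, f = 0.01 and V = 0.2 mL gives 5 × 10^7 cfu/mL, prepared in 1/500 nutrient broth.

Above all, preserve the growth method and exposure, because these largely determine R. Liquid-grown cells die less readily.

Constancy has limited support, and laboratories report mixed results. Before class, test three densities together on each finish with three independent cultures, and check the slope of R against log10 D.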